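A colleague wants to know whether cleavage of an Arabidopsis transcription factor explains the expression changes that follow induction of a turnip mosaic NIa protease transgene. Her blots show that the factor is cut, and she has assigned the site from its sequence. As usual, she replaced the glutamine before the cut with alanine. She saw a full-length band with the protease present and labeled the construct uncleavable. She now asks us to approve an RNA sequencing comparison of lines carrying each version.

This protease strongly prefers valine at P4, four residues before the cut, and a small residue at P1′, just after it, but it can occasionally do without the P1 glutamine. If her P5 is also valine, the new alanine could serve as P1′ for a cut one residue upstream. Both lines would then contain fragments, and similar transcriptomes could wrongly suggest that cleavage is irrelevant. Her full-length band does not exclude this.

Before sequencing, she should write out the mutant from P8 to P3′ and move the cut one or two residues in each direction. Any register pairing P4 valine with P1′ alanine, serine, glycine or threonine is suspect. If the upstream one fits, she should make both P2 and P1 alanine and scan again. If none fits, her design is reasonable.

This explanation is inferred from a single protein, so she should compare wild type and both mutants, tagged at each end, with active and inactive protease. Approval should wait for a version that yields no detectable fragments.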